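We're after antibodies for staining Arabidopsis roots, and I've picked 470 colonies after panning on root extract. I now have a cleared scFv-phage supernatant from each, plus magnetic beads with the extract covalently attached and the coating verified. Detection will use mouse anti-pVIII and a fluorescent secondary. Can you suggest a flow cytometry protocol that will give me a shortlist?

Most people would start by washing off unbound phage before staining. With unknown titres, that can reward high producers, whose nonspecifically attached phage also light up. Put the primary in before any wash instead. Free phage probably mop up the spare antibody, steadying the background while leaving binders detectable.

Incubate 100 µL of supernatant with 40 µL of beads (about 200 ng of protein) overnight at 4°C. Add anti-pVIII straight into that mixture at 1 µg/mL and shake for one hour at room temperature. Only then pellet, wash once with PBS and apply secondary at about 4 µg/mL. Collect 10,000 events and shortlist clones whose geometric mean is at least twice the average for scFv-free phage across 10^8 to 10^10/mL.

Support comes from a single system, so first run that control series on your root beads with and without the early wash, ideally beside a known binder. Use the order with the flatter, steadier baseline. The cutoff is arbitrary, so titre and sequence your candidates and confirm them on root sections.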